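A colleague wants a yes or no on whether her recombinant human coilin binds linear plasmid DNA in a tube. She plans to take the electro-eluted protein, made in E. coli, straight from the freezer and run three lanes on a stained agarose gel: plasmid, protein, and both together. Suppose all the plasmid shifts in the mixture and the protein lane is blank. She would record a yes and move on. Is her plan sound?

The shift would already be complete, and that settles the review. Bacterial RNA can stay on coilin through SDS and electro-elution and reduce its DNA binding, so a faint or missing shift calls for RNase treatment before anyone believes it. Here there would be no shortfall for RNA to explain. The blank protein lane would also show that the slow band isn't simply nucleic acid brought in with the coilin. A digest would add nothing to her yes-or-no answer. She should run her three lanes and, on that result, record a yes.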